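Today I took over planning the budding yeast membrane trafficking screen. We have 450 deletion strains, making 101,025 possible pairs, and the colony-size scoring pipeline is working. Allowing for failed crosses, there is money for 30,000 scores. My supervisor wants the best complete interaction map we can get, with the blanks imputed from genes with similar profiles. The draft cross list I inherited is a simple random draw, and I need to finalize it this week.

With 70% unmeasured, that draw probably leaves too little overlap for matching genes well. Shared partners scale with coverage squared: 450 × 0.3² is about 40.

Instead, I'll cross 70 randomly selected genes against everything, giving 70 common partners for 70 × 380 + 70 × 69/2 = 29,015 scores. The other 985 will be random pairs outside that panel, kept strictly for validation.

Labs disagree about the benefit, so before committing I'll repeatedly mask a comparable dense map to 30% coverage both ways and compare the predictions.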